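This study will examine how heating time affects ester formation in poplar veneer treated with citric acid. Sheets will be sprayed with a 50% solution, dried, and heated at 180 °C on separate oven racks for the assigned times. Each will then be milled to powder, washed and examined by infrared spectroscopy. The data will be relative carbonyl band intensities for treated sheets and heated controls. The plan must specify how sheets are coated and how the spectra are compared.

Most analysts would first spray both sides to distribute the reagent evenly. That choice needs reconsidering when poplar veneers are to be hot-pressed together with citric acid alone, because two equally treated faces delaminate severely, whereas a treated face bonds well to an untreated one. The failure has been noted only briefly, and it is not known whether placement or total acid causes it.

These sheets will be heated apart and then milled. No bond is formed or tested, so under either explanation there is no need to keep a face untreated.

We will weigh sheets before and after spraying to hold the loading constant, and assign them randomly to heating times. Controls will receive water and the same heating. All powders will be washed and dried identically. Each carbonyl intensity will be normalised to the same wood reference band, and treated sheets will be compared with controls at each time, with the sheet as the unit of replication. Both faces of every sheet will be sprayed.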